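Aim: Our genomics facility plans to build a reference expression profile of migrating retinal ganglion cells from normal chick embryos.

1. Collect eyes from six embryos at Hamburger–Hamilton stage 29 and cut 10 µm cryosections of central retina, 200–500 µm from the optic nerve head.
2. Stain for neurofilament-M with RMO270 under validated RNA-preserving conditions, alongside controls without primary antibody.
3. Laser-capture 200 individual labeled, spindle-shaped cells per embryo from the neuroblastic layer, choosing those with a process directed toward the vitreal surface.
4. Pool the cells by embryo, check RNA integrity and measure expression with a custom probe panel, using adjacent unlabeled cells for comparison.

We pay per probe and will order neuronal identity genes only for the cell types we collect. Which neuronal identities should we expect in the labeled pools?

The outline relies on neurofilament-M and cell shape to pick out ganglion cells, so I need to ask whether either is selective at stage 29. In mature retina, strong neurofilament staining is a reasonable guide to ganglion cells and their axons. In a retina about six days into development, however, it can also reflect a general program of early neuronal differentiation, which other cell types switch on briefly and later lose.

Ganglion cells are certainly being produced at this stage, but central retina is the most advanced region, and its cone, horizontal and amacrine cells are being born in overlapping waves. Sampling close to the optic nerve head therefore puts several kinds of young neuron in the neuroblastic layer together. Bipolar cells mostly arise later, so I would expect them to contribute little.

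Does shape rescue the selection? I doubt it. A cell squeezed among radial neighbors tends to be spindle-shaped whatever its fate. Amacrine and horizontal precursors also move toward the vitreal side, and young photoreceptors can temporarily have an inward process. In a 10 µm section, I could seldom follow that process far enough to call it an axon.

The controls address other problems. Omitting the primary antibody checks background from the detection reagents, but cannot exclude real neurofilament in another lineage. Validated staining and integrity checks make degraded RNA a small concern. Adjacent unlabeled cells help gauge carryover from neighbors, yet cannot make a labeled pool pure. Most seriously, a panel containing only ganglion markers would appear to confirm the intended identity, because some of the 200 cells would express them.

I would expect mixed pools of ganglion cells and amacrine, horizontal and photoreceptor precursors, the last mainly cones. I am fairly confident of the mixture, though unsure of its proportions. I would order probes for all four, such as POU4F2 and POU4F1 for ganglion cells, TFAP2A and PTF1A for the amacrine and horizontal lineages, LHX1 and PROX1 for horizontal cells, and OTX2 and visinin for photoreceptors. The resulting reference should be described as a profile of young neurofilament-positive retinal neurons.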